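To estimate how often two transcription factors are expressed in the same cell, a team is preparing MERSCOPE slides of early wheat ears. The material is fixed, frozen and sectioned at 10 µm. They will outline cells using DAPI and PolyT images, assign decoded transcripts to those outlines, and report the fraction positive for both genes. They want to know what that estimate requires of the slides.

These cells have walls, which probably survive clearing and keep even good sections visible. Transparency is therefore a poor gate for this estimate.

Suppose a cell contains a copies of one transcript and b of the other, each detected independently with probability p. Both genes are seen with probability [1 − (1 − p)^a] × [1 − (1 − p)^b]. For single copies this equals p², so halving detection quarters the observed coexpression. Autofluorescence lowers p, while indistinct nuclei encourage merged cells and false pairs. Those two properties should govern loading.

To control the first, compare matched 10× DAPI-channel images taken around a 3–8 hour bleach in 70% ethanol, before hybridizing. Once sections are embedded, limit proteinase K clearing to one day at 47 °C, and hold them enzyme-free at 37 °C for one to four days. Reinspect on the run day, and bleach lingering high background for 3 hours.

To control the second, confirm DAPI and PolyT staining and require distinct nuclei. Load when both checks pass, even with tissue showing. Acceptable background has no established value, so calibrate it against early decoded runs.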